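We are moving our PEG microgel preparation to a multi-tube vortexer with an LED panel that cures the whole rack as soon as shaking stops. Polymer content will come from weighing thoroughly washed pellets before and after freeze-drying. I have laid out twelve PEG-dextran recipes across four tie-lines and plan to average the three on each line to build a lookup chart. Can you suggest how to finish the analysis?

Plot every tube against its overall PEG concentration, because averaging within tie-lines would hide the main effect. Tie-lines describe equilibrium, whereas curing straight after shaking appears to capture partly homogenized phases. Make sure your recipes span at least twofold within 2.2–5.3 wt% PEG and remain clearly two-phase, with the dextran-rich phase dominant. Pack swollen pellets alike, regress dry-to-wet mass ratio on overall PEG with an intercept, and use that line as your chart. Avoid long pauses before illumination, which increase polymer content. Since support is thin, verify on your rack that equal-PEG tubes from different tie-lines agree.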